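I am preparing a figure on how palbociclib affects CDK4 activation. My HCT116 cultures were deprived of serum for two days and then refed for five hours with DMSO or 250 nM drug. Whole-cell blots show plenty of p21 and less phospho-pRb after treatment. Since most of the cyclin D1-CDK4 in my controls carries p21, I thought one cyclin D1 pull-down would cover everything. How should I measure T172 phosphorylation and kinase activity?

Split each sample and pull down p21 as well as cyclin D1. For each, calculate phospho-T172 CDK4 over total CDK4 and activity per recovered CDK4, and show recovery.

Expect both values to fall with p21 and neither to fall with cyclin D1. Your controls cannot predict treated complexes: palbociclib apparently leaves the active kinase without p21, and washing removes the drug. Your reduced phospho-pRb, relative to total pRb, establishes inhibition, so keep the dose.

This explanation is inferred from one line. Test it by checking that cyclin D1-associated activity survives p21 depletion.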